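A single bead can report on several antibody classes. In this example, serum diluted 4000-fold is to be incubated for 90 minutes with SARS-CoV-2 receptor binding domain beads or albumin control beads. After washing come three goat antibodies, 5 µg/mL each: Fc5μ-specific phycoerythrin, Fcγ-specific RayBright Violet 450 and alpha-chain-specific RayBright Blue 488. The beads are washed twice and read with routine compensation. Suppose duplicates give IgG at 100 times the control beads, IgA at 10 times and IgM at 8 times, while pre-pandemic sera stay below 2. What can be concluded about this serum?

With so much IgG on the bead, the first question is whether the IgM signal is borrowed from it. Pre-pandemic sera cannot settle this, because they load the beads with little antibody. However, the Fc5μ reagent recognises a portion of the IgM heavy chain, avoiding the light chains shared between classes, and the alpha-chain reagent is likewise class-specific. As a rough guide, if channel backgrounds and gains were comparable, about 7% of the IgG signal would have to cross over to explain the IgM result. Such reagents typically cross-react at around 1% or less. All three come from goat, so they should not bind each other appreciably.

Optical spillover is also unlikely to suffice. The strong IgG signal uses a violet-excited dye well separated from phycoerythrin. Blue 488 can spill into that channel, but routine compensation corrects this, and the IgA signal is moderate.

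IgM rheumatoid factor could bind the captured IgG and be correctly detected as IgM. This would require an unusually strong rheumatoid factor to give an eightfold signal at 4000-fold dilution, and nothing here suggests one. IgG depletion would test it if the history raised suspicion.

The serum can reasonably be called positive for IgG, IgA and IgM against the receptor binding domain, consistent with infection or vaccination. The ratios do not give relative concentrations, since each channel has its own brightness and background. IgM is compatible with fairly recent exposure, but these readings neither date it nor establish neutralisation.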